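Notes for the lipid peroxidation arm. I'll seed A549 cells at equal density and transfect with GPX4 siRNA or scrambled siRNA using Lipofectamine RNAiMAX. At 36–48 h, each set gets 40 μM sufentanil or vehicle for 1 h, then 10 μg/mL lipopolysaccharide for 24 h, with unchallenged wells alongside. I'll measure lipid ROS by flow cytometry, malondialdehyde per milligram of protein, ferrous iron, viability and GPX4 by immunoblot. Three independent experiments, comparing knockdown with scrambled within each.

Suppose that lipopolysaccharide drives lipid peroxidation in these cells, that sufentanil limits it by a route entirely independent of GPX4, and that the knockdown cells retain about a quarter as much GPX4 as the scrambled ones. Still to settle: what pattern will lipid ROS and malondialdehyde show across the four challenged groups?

GPX4 reduces phospholipid hydroperoxides, so cells left with a quarter of it should accumulate more lipid ROS and malondialdehyde after lipopolysaccharide. Sufentanil's route does not need GPX4, so it remains available in those cells.

Could RNAiMAX or the scrambled siRNA shift GPX4 and distort the baseline? To change the pattern, that would have to erase the difference in GPX4 between the sets. Both receive the same reagent, and the fourfold difference is defined against scrambled cells, so any such shift is already included. Each sufentanil group also shares its transfection with its vehicle group. The prediction is therefore unaffected.

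Knockdown should raise both markers under either treatment, and sufentanil should lower them under either siRNA. The two drops need not be equal, since knockdown cells have more peroxidation to prevent. Treated knockdown cells will probably remain above treated scrambled cells simply because they have less GPX4, so I'll judge protection against the matching vehicle group within each experiment.

For both lipid ROS and malondialdehyde, I expect knockdown plus vehicle to be highest and scrambled plus sufentanil to be lowest. Scrambled plus vehicle and knockdown plus sufentanil will fall between them, in an order set by the relative strengths of the drug and the knockdown. Sufentanil's protection will persist after GPX4 knockdown.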